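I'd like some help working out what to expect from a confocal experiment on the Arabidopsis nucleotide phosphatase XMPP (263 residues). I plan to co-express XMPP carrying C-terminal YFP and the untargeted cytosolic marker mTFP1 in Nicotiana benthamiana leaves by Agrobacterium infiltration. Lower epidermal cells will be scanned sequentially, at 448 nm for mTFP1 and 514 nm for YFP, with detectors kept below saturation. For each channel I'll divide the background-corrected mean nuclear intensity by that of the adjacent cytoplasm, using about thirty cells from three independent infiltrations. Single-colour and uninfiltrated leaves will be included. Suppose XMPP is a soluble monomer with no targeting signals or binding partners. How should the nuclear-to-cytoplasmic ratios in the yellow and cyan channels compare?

I start with size. At 263 residues, XMPP is roughly 29 kDa, so the fusion is about 56 kDa, against 27 kDa for mTFP1. It is tempting to predict nuclear exclusion from the often quoted limit of 40–60 kDa, but the pore slows larger proteins progressively, without a sharp cutoff. A fusion of two compact domains should still enter, and it has a couple of days to do so. Size mainly sets how fast it equilibrates. To hold the nuclear level well down, turnover or fresh synthesis would have to outpace entry, which seems unlikely for a reasonably stable protein.

If I imagine reaching a wrong answer with clean controls, my first suspect is cleavage. Free YFP would distribute just like mTFP1, and neither single-colour nor uninfiltrated leaves would reveal it. However, it would have to supply a large share of the fluorescence to disguise an excluded protein, and I already expect the intact fusion to enter. An anti-GFP immunoblot would confirm that the yellow signal belongs to XMPP, but this possibility doesn't change my prediction.

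I also wonder about the denominator. Epidermal cytoplasm is a thin layer against the vacuole, so its measured intensity is diluted by dark volume, whereas the nucleus fills the optical section. That can push the ratio well above one without any active import. It affects both channels almost equally if I use identical regions and matched optical sections, so the comparison survives.

I therefore expect broadly similar ratios in yellow and cyan, with clear nucleoplasmic and cytoplasmic signal in both, and values around or above one. Yellow may be modestly lower if the larger fusion has not fully equilibrated, but I would not expect empty nuclei. Nuclear YFP comparable to the marker would fit passive diffusion and would not imply nuclear targeting.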